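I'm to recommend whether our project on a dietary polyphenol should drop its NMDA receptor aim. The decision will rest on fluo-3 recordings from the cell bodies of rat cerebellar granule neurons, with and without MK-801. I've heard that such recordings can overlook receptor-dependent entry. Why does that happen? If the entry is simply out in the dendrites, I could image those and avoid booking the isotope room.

The cause hasn't been established. Entry mainly into dendrites is one possibility. Another is slow, well-buffered entry that hardly moves free calcium, in which case dendritic imaging could be blank too. Accumulated ⁴⁵Ca would reveal either, so I'll choose uptake.

The effect itself is known for acute tetrabromobisphenol A exposure in these neurons without added magnesium. For our polyphenol, that gives me a reason to check.

I'll image several concentrations after five minutes with or without 0.5 µM MK-801. Wherever the blocker makes no difference, I'll measure ten-minute tracer uptake in sister wells. MK-801 alone takes away about half of basal uptake, so I need to compare polyphenol minus vehicle with polyphenol plus MK-801 minus MK-801 alone.

If the blocker reduces either the somatic rise or evoked uptake, I'll recommend keeping the aim. If it reduces neither across our range, I'll report no detectable contribution and recommend dropping it. I'm booking the isotope room.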